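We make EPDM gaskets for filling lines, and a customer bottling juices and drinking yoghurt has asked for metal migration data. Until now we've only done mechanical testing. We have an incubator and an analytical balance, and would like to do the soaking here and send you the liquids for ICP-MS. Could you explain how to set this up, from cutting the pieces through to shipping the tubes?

I'd soak separate pieces in 3% (w/v) acetic acid and 50% (v/v) ethanol, the usual simulant for yoghurt and cloudy juice. Acid usually releases more zinc and aluminium, but ethanol can release far more lead or nickel from some rubbers, so we'd judge each element by its higher result. Agree the conditions with your customer first.

- Soak 50 mL polypropylene tubes overnight in simulant, then rinse with ultrapure water. Avoid glass and metal throughout.
- Make the simulants with 30 g of trace metal grade acetic acid or 500 mL of high purity absolute ethanol per litre, using ultrapure water.
- Cut three specimens per simulant from finished gaskets with a ceramic blade, each about 24 cm² counting all faces. Leave small gaskets whole, since cut edges can exaggerate migration. Wash as you would before installation.
- Submerge each in 40 mL of prewarmed simulant and cap. Use 24 hours at 40 °C for cold filling (ten days if contact exceeds a day), or typically two hours at 70 °C for brief hot contact. Sustained hot filling needs testing at line temperature.
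- Soak each piece three times in fresh simulant, keeping every liquid separately. The third normally counts for repeated use. Include two tubes without rubber per simulant each round.
- Pour into clean, labelled tubes, mark the levels, and ship upright and double bagged, with 50 mL of each unused simulant. No preservative is needed. The ethanol is flammable, so check your incubator's rating and courier's rules.

Send us the areas, volumes, times, temperatures and required limits. Mention your cure system too, because zinc oxide usually produces the largest result.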